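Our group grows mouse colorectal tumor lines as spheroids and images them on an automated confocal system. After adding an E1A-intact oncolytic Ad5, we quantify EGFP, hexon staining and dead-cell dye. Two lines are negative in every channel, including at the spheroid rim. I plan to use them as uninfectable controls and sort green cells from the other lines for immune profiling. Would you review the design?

Negative EGFP, hexon and death channels are compatible with viral entry in mouse tumor cells, because infection can arrest after E1A is expressed. Your proposed controls might therefore increase MHC I and CD80, and even respond as tumors.

Reclassify the lines before profiling them. Dose spheroids at 0, 10, 100 and 1,000 PFU per cell and probe lysates for E1A after one and two days. Run permissive human cells as the positive control and immediately rinsed spheroids as the carryover control. Any line producing fresh E1A belongs in the experimental group. Set one aside only if the top dose is negative and the positive control succeeds.

Remove the green sort too, as it would discard dark responders. Dissociate spheroids given about 100 PFU per cell while E1A is detectable, and stain all viable cells for both markers. Report treated over mock background-subtracted median fluorescence from three independent runs.

Evidence for this pattern is confined to one melanoma line and backbone, so confirm any predicted benefit in immunocompetent mice.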